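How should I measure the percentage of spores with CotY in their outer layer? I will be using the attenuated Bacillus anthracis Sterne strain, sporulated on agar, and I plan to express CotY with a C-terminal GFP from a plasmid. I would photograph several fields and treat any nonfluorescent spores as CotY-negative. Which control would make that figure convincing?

Most people would first confirm antibiotic resistance, but that won't validate your figure. This kind of plasmid fusion leaves some spores dark, often many in bench experience, even when almost all are resistant. The reason is unknown. Integrate one copy at amyS with its native promoter and ribosome binding site. It will be dimmer, but in bench experience such fusions label consistently. Pick a few hundred spores in brightfield, score them against an untagged control, and repeat with independent preparations. Report the integrated strain's labeled fraction p among n spores, with standard error sqrt(p(1 − p)/n).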